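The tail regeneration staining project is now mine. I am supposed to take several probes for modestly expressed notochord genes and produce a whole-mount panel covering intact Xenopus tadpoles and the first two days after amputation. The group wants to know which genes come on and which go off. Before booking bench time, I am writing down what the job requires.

My instinct is to process everything together and stop when the best tail looks good. But the best tail will probably be a new stump with its notochord exposed. By the next day that end is under wound epithelium, and in intact animals it was never open. Reagents get into those poorly, so I could invent a rise and fall for every gene on the list.

The main task, then, is making the assay work after healing. I'll reserve extra one- and two-day tails for that. They need a 15-minute proteinase K digestion, 10 minutes per wash in PBS with 0.2% Tween, and about 24 hours of BM Purple with levamisole. I must book a whole day for color and draw no conclusions from an empty notochord that afternoon.

Enzyme strength and temperature come from the pilot. I'll begin at 10 µg/mL and room temperature, looking for internal staining with the wound epithelium and blastema preserved. Each probe gets a matched sense control, and if that darkens I'll develop for less time. An abundant transcript may also finish sooner.

In the full run, new stumps are my positive controls. The ordinary protocol should do for them, though I'll send a few through the extended one for comparison and accept overstaining.

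Sense probes only tell me about background and trapping. For access, I'll cut intact animals' tails once they are already fixed. Any antisense-specific notochord signal must have existed before injury.

Whatever still seems to appear or vanish gets checked on sections cut before probing, or in a reporter if we have one. Sections of finished whole mounts would inherit the problem. Quantitative RT-PCR can support the general trend, bearing in mind that stumps are mixed tissue.

Evidence for these durations is slim, and I don't know what each contributes. My legend will say that shade cannot be compared as RNA level between days, since penetration may still differ.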